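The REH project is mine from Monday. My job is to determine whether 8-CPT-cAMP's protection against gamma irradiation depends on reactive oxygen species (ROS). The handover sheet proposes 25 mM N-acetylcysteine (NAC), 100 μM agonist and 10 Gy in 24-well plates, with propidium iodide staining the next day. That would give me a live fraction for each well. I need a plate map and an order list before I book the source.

The biggest change is that NAC has to go. At these doses, NAC plus 8-CPT-cAMP will kill somewhere between a third and most of my cells in a day, without their ever going near the source. I'd see poor survival and be tempted to say that removing ROS had abolished protection. Healthy NAC-only wells would just encourage the mistake.

I'll use 100 μM ascorbate, which gets rid of that extra killing in REH.

My map needs vehicle, agonist, ascorbate and ascorbate plus agonist, all at the same pH. I'll make two identical plates and leave one unirradiated. The combination wells on that plate are where I judge toxicity.

On the day, I'll seed at 4 × 10⁵ cells/mL and give ascorbate for one hour. Then I'll add 100 μM 8-CPT-cAMP, wait 45 minutes and deliver 10 Gy. Propidium iodide staining follows at 24 hours.

I also need to see the scavenger working. Ascorbate lowers ROS after peroxide, but that isn't established for this treatment, and unchanged protection would tell me nothing if ROS never dropped. I'll add spare wells for CellROX Green two hours after irradiation, with 50 μM hydrogen peroxide for 30 minutes as my positive control.

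For each treatment, I'll take radiation-specific killing as 1 − (irradiated viability / viability of its unirradiated twin). Protection is then 1 − (killing with agonist / killing without agonist), calculated once with ascorbate and once without.

If ROS and protection both drop, I'll have support for dependence and will confirm it with a second scavenger, checked first with the agonist in unirradiated cells. If ROS drops and protection stays, I'll argue against dependence. If ROS doesn't move, I'll need a different compatible scavenger.

Today I'll cross NAC off the sheet and order ascorbate and CellROX Green.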